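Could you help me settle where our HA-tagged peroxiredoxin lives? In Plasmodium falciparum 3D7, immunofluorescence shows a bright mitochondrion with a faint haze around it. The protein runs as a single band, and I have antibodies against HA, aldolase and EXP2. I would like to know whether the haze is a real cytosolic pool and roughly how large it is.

Release the cytosol with KAE609 and saponin, and draw your conclusion from 1 µM drug. Ten times the growth EC50, about 10 nM, sounds generous, but growth says little about leakage. Even at 100 nM, aldolase can leave completely while another cytosolic enzyme partly stays, and you would count that remainder as mitochondrial. At 1 µM it can clear while mitochondrial and apicoplast signals survive.

First confirm that your saponin lot releases aldolase only after drug treatment. Split synchronized 30–34 h trophozoites in normal-sodium medium into vehicle, 100 nM and 1 µM aliquots. After 2 h, add saponin directly to 0.05%, wash twice in PBS, dissolve in 2% SDS and blot equal parasite equivalents. Divide each treated HA/EXP2 ratio by the vehicle ratio. The share lost at 1 µM estimates your cytosolic pool, provided a soluble mitochondrial marker stays.

Should aldolase persist, examine staging and saponin before adding more drug. These doses come from work on a single enzyme, so if retention is still dropping, look for a plateau before quoting a percentage.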